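On iron-poor agar, a Pseudomonas colony can surround itself with a zone where other bacteria fail to grow. Deleting a gene for its iron scavenger, pyoverdine, removes the zone, yet pure pyoverdine may barely inhibit. The deletion also eliminates a separate antimicrobial activity, possibly through shared machinery.

Similarly, changing one aspartate to switch off the yeast lipid pump Drs2p leaves both the pump and its companion subunit scarce, for reasons still unproven. The intended inactive control lacks protein as well as activity. In each case, an apparently precise alteration takes away more than it was chosen to.

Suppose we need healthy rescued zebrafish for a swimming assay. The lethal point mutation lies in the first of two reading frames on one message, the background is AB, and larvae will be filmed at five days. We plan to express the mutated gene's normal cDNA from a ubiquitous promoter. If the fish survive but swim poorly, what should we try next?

A stronger promoter is tempting, but presumes that only one product is missing. The message serves two proteins, as the bacterial gene supports two activities, so its alteration could reduce both. Poor swimming would then be wrongly attributed to too little of the first.

For these fish this is only a suspicion. In Drosophila, however, the moi^1 point mutation roughly halves dTgs1, made from the same message, and moi-only rescue gives living but impaired animals. Try a construct with both coding sequences intact and naturally arranged. Before mutants die, run replicated blots for the second protein in wild type, mutants and both rescues. If only the complete construct corrects a deficit, adopt it, and check its swimming against wild-type siblings.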